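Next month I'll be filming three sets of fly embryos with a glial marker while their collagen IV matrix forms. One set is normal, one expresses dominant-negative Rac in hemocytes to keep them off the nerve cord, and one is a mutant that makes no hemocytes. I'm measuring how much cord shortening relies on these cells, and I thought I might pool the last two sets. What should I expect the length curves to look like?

Your curves will reflect both where hemocytes are missing and where they end up. Normally they spread out from the head and deposit collagen IV along the way. The mutant loses that supply. In the Rac embryos, the cells stay in the head and concentrate their collagen there.

Expect the normal cords to shorten most and the hemocyte-free cords to shorten less. The Rac curves can be nearly flat. You may also see herniated guts and misshapen cords in that set, although those observations are qualitative and I can't give you a frequency. Collagen assembly accounts for part of the additional shortening defect, possibly through a steeper gradient from head to tail.

Pooling could therefore exaggerate the need for hemocytes. Film about ten embryos per set at matching ages, and record cell position and tissue damage beside each curve. Check that the mutants lack hemocytes in the head too. Keep the sets separate, and if the Rac cords shorten least, use the mutants to describe dependence on hemocyte functions as a whole.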